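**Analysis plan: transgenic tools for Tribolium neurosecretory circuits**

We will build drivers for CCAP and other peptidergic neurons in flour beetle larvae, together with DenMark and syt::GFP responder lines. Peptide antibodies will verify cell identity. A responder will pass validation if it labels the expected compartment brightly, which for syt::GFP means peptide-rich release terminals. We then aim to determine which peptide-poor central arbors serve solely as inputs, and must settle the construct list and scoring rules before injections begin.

The reporter would be validated on peptide-rich terminals but used to exclude output from peptide-poor arbors. In larval Drosophila CCAP neurons, syt::GFP passes that validation while largely missing midline arbors that make clear-vesicle output synapses. It may sort chiefly to dense-core vesicles. We will treat a similar failure in beetles as a possibility to test for each driver.

**Comparison.** Each driver will be crossed separately to nsyb::GFP and syt::GFP responders. Progeny will be stained for GFP and peptide under identical conditions, and each central arbor compared with a peptide-rich branch in the same larva.

**Scoring.** Arbors with peptide-free stretches labeled by nsyb::GFP and missed by syt::GFP will be candidate output sites. This pattern is insufficient for confirmation, as it also appears in primary neurites, where vesicle transport is the suspected source. Arbors blank with both reporters will be scored "output undetected," because nsyb::GFP itself labels the fly midline arbors weakly and incompletely. Those assessed only with syt::GFP will remain "unresolved."

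**Confirmation.** Candidates will undergo immunogold electron microscopy. We will require clustered clear vesicles or a dense bar opposite a postsynaptic thickening, but no T-bar. Peptide labeling identifies few profiles in peptide-poor arbors, so we will report the presence of outputs without estimating their abundance.

**Alternatives.** In flies, expressing CAPA peptide and detecting it with anti-PRXamide at 1:1000 works when the original antibody fails in electron microscopy. We will pilot this in beetles for cells distinguishable from native CAPA projections. Where electron microscopy is impractical, we will first try an active-zone reporter, validated in the relevant beetle neurons.

**Constructs.** We will add nsyb::GFP to the first round of injections alongside DenMark and syt::GFP, and build the CAPA and active-zone responders in the second.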